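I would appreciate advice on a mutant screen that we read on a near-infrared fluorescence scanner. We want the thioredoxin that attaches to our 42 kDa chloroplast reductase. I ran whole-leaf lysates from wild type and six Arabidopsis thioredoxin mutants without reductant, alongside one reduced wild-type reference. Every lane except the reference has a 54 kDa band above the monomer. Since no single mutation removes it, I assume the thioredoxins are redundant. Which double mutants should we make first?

Postpone the crosses, because a band that ignores every mutation may not contain your reductase. The Rubisco large subunit runs at that position, and leaving out reductant can increase nonspecific antibody signal on it. A fluorescence scanner records such binding just as it records specific binding, and your reduced reference cannot control for it.

1. Run wild type beside a knockout of the reductase itself, each with and without reductant. The unreduced knockout lane matters most, since a 54 kDa band there is off-target.
2. Scan a total protein stain of the same membrane and overlay the images. Provisionally count signal with Rubisco's position and outline as background.
3. If no knockout exists, probe unreduced lanes with preimmune serum, an unrelated antibody and secondary alone, or deplete Rubisco.
4. Check whether the monomer is weaker without reductant, as a substantial complex would predict.

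Evidence for this effect is narrow and may not extend to your reagents, and a true complex could share that position. Start crossing only if the band proves to depend on the reductase.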